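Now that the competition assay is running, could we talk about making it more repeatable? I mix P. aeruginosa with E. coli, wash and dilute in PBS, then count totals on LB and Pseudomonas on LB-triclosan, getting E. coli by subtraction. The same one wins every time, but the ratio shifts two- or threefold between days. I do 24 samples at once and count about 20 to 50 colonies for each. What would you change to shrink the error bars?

I'd stop pairing PBS with LB-triclosan, count more colonies and stop getting E. coli by subtraction. Half an hour in PBS can leave P. aeruginosa alive but less able to form colonies on triclosan, and every missed cell gets scored as E. coli. The loss varies with strain and apparently with plating density, so you can't apply a fixed correction. Wash and dilute in cool LB, or keep PBS and select on Vogel-Bonner minimal agar, with citrate as the only carbon source and no triclosan.

A count of 20 to 50 carries about 14 to 22% sampling error, and subtraction magnifies it. With 50 total and 40 Pseudomonas, your E. coli estimate is 10 plus or minus about 9, which could explain the whole swing.

Aim for 100 to 200 colonies of each species per sample, by spreading 100 µL at two neighbouring dilutions or summing replicate spots. Count E. coli directly. If your strain is Lac positive and the two are within about tenfold, MacConkey or LB with X-gal and IPTG distinguishes them on one plate, which also cancels dilution error. If E. coli is much rarer, use selection, such as a resistance marker checked for fitness cost and an antibiotic that suppresses your Pseudomonas. Check with pure cultures, using your real diluent and timing, that each medium recovers as many colonies as LB. Include PBS with LB-triclosan to see whether your earlier ratios were biased.

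Next, standardize the start. Use fresh streaks and cultures at the same growth phase, mix by OD, and keep the volume, shaking and harvest time fixed. Plate the starting mixture every time and report the competitive index, the final ratio divided by the starting ratio, so that differences in inoculum are accounted for.

With 24 samples, waiting time may matter too, since Pseudomonas can keep killing E. coli in concentrated suspensions, and both can grow in LB. Work in randomized batches of six to eight and plate within about 30 minutes. Skip the wash unless you need to remove something, because loose pellets lose cells unevenly. Vortex well and change tips at every dilution.

To find the remaining noise, take one sample through three independent dilution series at the start of a session and three at the end. Scatter within sets points to counting or pipetting, and a shift between them points to waiting. If both are small, the variation is biological, so run four to six independent days and analyse log ratios with day as a block.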